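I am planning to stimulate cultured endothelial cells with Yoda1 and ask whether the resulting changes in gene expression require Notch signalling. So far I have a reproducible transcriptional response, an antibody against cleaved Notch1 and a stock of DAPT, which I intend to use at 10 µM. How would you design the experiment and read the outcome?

Build it around two different inhibitors and a calcium measurement. DAPT alone is ambiguous because it may shrink the initiating calcium signal by around 30%, pulling down Notch-independent outputs too. That estimate has a narrow basis, and your conditions may differ.

Run solvent, DAPT and the ADAM10 inhibitor GI254023X (5 µM), each with and without Yoda1. GI254023X matters because it can prevent cleavage without noticeably weakening calcium entry. Collect protein at 30 minutes and RNA at two hours, including HES1, HEY1 and DLL4 as positive controls. Express everything relative to the shared solvent group.

Give fura-2-loaded wells the same six treatments. Integrate each rise above baseline for a fixed period extending into the plateau, deduct the corresponding unstimulated area, and compute fractional loss = 1 − (inhibitor area / solvent area).

Accept pathway dependence when a treatment that preserves calcium also reduces your response. To single out Notch1, add NOTCH1 knockdown and record calcium again. Should GI254023X abolish cleavage yet leave your genes induced, suspect that DAPT acted upstream.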